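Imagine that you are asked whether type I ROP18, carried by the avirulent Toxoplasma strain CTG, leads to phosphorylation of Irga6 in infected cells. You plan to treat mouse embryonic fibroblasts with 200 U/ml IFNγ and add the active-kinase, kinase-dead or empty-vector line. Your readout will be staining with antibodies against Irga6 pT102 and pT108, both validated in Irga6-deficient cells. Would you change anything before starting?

Some of you will want to turn down the interferon, and I can see why. With these very cells and parasites, 200 U/ml conceals the fall in how much Irga6 sits on each vacuole. That fall appears only below about 3 U/ml, so if loading were our question, we would work at 0.3 U/ml and quantify the coats.

But look at what the antibodies recognize. They report phosphate on particular threonines of Irga6, and ROP18-dependent phosphorylation is plainly visible at 200 U/ml. Whatever makes the loading difference fade at that dose, it leaves you a perfectly good phosphorylation signal.

Your controls are also the right ones. The Irga6-deficient cells establish that the staining belongs to Irga6, while the kinase-dead line ties any increase to catalytic activity. Expect a little pT108 staining with the control parasites, and judge the active line against that level, using the same exposure throughout.

So keep your 200 U/ml, stain with both antibodies and run the experiment as you designed it.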